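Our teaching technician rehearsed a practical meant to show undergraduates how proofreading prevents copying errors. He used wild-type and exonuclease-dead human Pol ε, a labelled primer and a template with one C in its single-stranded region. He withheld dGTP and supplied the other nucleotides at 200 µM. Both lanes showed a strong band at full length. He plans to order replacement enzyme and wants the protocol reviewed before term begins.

New enzyme would probably give the same picture. Wild-type human Pol ε can read through C about as freely as the exonuclease-dead form, mostly placing A opposite it. The essential repair is to change the base at which the enzyme must stop.

1. Prepare separate templates with just one A, G or T in the copied region. Omit dTTP for A, dCTP for G and dATP for T. Keep C only as a comparison.
2. Supply each remaining dNTP at 200 µM. Physiological levels of roughly 5–35 µM can erase the contrast the students need to see.
3. Adjust the two enzymes to equal polymerase activity using all four dNTPs.
4. Add a several-hundredfold excess of primer-template over enzyme, so that a departing polymerase rarely finds a stalled product again.
5. Incubate at 37 °C, quench a sample each minute for four minutes and run a denaturing gel.
6. Work out percent bypass as 100 × full-length / (full-length + stalled), ignoring unextended primer.
7. Average the time points once you know that products build up, ample primer remains and the percentage is flat. If it climbs, use less enzyme or a shorter incubation.

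Wild type should now bypass less than the dead enzyme. If it remains high, test excision of a mismatched primer without dNTPs, and try independent nucleotide and template batches.

To investigate the original band, extend a biotinylated primer, capture it on streptavidin and digest leftover single strands with exonuclease VII. Heat off the template, then sequence alongside a four-dNTP control. G opposite C points to stray dGTP or template carryover. A supports misincorporation, though deaminated template gives A too.

Few sequence contexts have been examined and other labs report mixed outcomes, so rehearse with the actual class templates. Tell students that these forced reactions rank enzymes and do not measure mutation rates in cells.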